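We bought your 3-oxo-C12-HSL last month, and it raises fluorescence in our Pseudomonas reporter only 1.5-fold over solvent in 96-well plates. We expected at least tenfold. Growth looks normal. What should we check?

The first thing to check is whether your reporter strain makes its own 3-oxo-C12-HSL. If it is P. aeruginosa with intact lasI, the solvent control may already be nearly fully induced. Compare that control with the same strain lacking the reporter: much brighter control wells point to existing activation, while similar readings point to weak induction or background masking the response.

- If the control is already bright, use a lasI mutant with chromosomal lasR intact or an E. coli LasR reporter. Washing the inoculum and reading at low density can help meanwhile, though even destabilized GFP can take hours to fade.
- If background dominates, subtract the reporter-free reading after normalizing to OD600. LB and pyoverdine both contribute fluorescence, so try a defined medium with sufficient iron, and check that the detector isn't saturated.
- If induction is weak, check dose and timing. Sensitivity varies widely between setups and 1 µM may not saturate, so try log-spaced doses from 1 nM to at least 10 µM and confirm a plateau. Read every 15 to 30 minutes for eight hours or more, since lasB reporters often respond late. Use 100 to 150 µL per well with shaking, and start from a fresh colony under selection.
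- If only high doses work, your reporter may simply be less sensitive, or the compound may have hydrolyzed or precipitated. Make a fresh 10 mM stock in dry DMSO, store aliquots at −20 °C, and dilute just before use into medium buffered to pH 6.8 to 7.0 with 50 mM MOPS. Avoid storing it in water or alcohols, and keep final DMSO equal across wells, around 0.1%.

You can cover all of this on one plate by running dose series of the old and fresh stocks beside the solvent and reporter-free controls. If possible, add an independent lot or 10% filtered supernatant from an early stationary wild-type culture as a positive control.

If nothing induces, verify the reporter construct and lasR. In P. aeruginosa lacking chromosomal lasR, a plasmid's Plac-lasR cassette may supply too little receptor. Some host and plasmid combinations work well, so check yours against the same plasmid in a lasI mutant with lasR intact. If the positive control works but freshly dissolved material doesn't, send us the lot number, storage details and raw fluorescence and OD readings so we can investigate the batch.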